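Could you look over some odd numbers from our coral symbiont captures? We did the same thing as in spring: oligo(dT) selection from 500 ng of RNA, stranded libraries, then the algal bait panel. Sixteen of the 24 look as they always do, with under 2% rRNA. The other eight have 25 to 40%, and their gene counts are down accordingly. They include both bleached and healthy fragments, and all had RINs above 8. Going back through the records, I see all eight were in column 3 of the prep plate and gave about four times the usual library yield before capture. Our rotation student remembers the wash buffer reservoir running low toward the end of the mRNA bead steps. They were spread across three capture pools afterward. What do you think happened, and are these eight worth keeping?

Column 3 was most likely underwashed when the reservoir ran low, carrying rRNA through the oligo(dT) selection. The fourfold yield fits that extra RNA, and the spread across three pools argues against a capture fault.

I'd keep all eight, since the mRNA should be sound. Compare duplication and genes detected at equal assigned depth, and check that they cluster by condition on a PCA. If so, sequence another 30 to 65% to replace the lost reads. Remove rRNA before normalizing, and include the affected column as a batch term.

If they remain outliers or show low complexity, remake them from leftover RNA. Also check their pool mates, which may have lost some depth. Next time, fill the reservoir with a generous excess and check the tips at each wash.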